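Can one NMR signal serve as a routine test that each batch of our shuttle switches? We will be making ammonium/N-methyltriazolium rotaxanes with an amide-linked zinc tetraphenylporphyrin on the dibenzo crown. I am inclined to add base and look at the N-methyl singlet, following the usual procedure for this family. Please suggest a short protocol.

That procedure would reject good batches. Your crown turns the methyl's usual upfield change into a downfield one of about half a ppm, which neither signals failure nor proves folding.

Run spectra before base, after base and after acid. Require downfield movement of both the triazolium C–H and the CH₂ beside it, with upfield movement of the CH₂ groups on either side of the ammonium. The porphyrin preserves these responses, although no second method has corroborated the ring positions they imply. Pass batches in which all three changes appear and then reverse.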